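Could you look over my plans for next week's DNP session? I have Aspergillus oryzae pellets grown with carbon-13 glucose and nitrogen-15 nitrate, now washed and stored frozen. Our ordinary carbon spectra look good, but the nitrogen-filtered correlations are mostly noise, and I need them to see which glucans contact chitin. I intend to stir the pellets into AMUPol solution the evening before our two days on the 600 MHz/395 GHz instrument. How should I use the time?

A DNP spectrum gains its intensity from electron polarization handed to nuclei near the radical, so AMUPol must get close to the wall polymers. Their dense, partly hydrophobic packing probably hinders this, and even overnight stirring can leave you with no gain.

Replace the stirring with 10–15 minutes of thorough grinding in a small mortar. Use about 5 mg of moist pellets in 50 µL of freshly made 10 mM AMUPol in d8-glycerol/D2O/H2O, 60:30:10 by volume. Load about 3 mg into a 3.2 mm sapphire rotor.

Begin your session, near 100 K, with matched carbon cross-polarization spectra, and take the microwave on/off ratio at 99–105 ppm. Hope for around 30, with those peaks building up in 3–5 seconds. These figures rest on narrow evidence, so let your own measurement set the schedule. If glycerol brightens but the wall doesn't, regrind. If nothing brightens, check the radical and microwave delivery. Only then start the filtered correlations.

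Since you want native contacts, also repeat your ordinary spectrum on ground material and look for changes.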